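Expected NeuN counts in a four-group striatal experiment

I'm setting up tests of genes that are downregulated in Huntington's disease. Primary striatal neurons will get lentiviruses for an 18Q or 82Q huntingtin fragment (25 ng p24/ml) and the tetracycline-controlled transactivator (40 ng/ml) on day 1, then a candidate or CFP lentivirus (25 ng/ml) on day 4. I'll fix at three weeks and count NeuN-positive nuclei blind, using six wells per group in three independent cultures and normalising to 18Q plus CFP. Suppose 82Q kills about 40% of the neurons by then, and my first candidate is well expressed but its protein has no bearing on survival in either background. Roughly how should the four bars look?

Let's draw 18Q plus CFP at 100 and ask what could move the other bars, apart from the biology we've assumed.

We might first worry about the virus itself, since a heavy dose or a dirty preparation can kill neurons and make a candidate seem to worsen the disease. Adding up, though, every well gets 25 plus 40 plus 25, or 90 ng p24/ml, on the same schedule. Any general cost of that load is already in our reference bar and largely divides out. The candidate stock would have to be appreciably more toxic than the CFP stock, killing roughly an extra 10 to 20% of neurons, to change the picture visibly. Nothing here suggests that, and we'd expect it to show up in the 18Q plus candidate bar too. A 20% loss, for example, would give us 80 and 48 for the candidate pair, leaving the 82Q-to-18Q ratio at 0.6.

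Next we can ask whether NeuN counts track survival. Sick neurons can lose NeuN staining before they die, so the 82Q counts could sit somewhat below true survival. Many living neurons would need to fall below the counting threshold to shift the bars far, and with an inert candidate both 82Q groups would shift together. That wouldn't give us a false rescue or a false worsening.

So we draw two tall bars and two shorter ones: 18Q plus CFP at 100%, 18Q plus candidate at about 100%, 82Q plus CFP at about 60%, and 82Q plus candidate at about 60%. We should see a clear effect of polyglutamine length, with no candidate effect in either background beyond ordinary scatter.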